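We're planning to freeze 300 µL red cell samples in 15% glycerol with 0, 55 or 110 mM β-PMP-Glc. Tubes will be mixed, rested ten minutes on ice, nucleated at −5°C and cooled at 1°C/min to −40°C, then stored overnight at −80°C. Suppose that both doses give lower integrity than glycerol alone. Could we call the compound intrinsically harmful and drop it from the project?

Your design varies the amount of additive while fixing the conditions under which cells encounter it. When a treatment can either protect or injure according to those conditions, failure at two doses says little about the substance in general. Nor must the response run smoothly from no treatment to full treatment. Why such reversals occur here is unknown. One suggestion is that an additive stranded outside cold cells increases osmotic stress.

Both of your doses spend their ten minutes on ice, and the lower one can fall below control in its own right. They would seem to corroborate each other, and you would abandon a compound that works under slightly different handling.

For β-PMP-Glc at 110 mM, a cold rest is scarcely better than immediate freezing. Either leaves roughly a fifth of the cells intact or fewer, 10–20 points short of glycerol alone. After 5–10 minutes at room temperature, expect about half to survive.

Move your rest to room temperature and stagger the tubes to keep it at ten minutes. Since the evidence for this window is slim, confirm it with warm and cold holds of 0, 5, 10 and 30 minutes, pairing each with glycerol alone. Then titrate above and below 110 mM under the best hold, without reading a loss at 55 mM as a forecast for the full dose.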